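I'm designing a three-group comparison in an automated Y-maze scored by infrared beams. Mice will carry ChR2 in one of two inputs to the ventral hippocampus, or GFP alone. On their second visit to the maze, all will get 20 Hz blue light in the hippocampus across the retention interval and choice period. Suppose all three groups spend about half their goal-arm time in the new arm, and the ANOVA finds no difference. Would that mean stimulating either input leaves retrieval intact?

No, it would mean the assay had failed. Your GFP mice would have no preference for stimulation to reduce, so the result would support neither intact nor impaired retrieval. Larger groups would not change that.

It is also the outcome to expect. Opsin-free mice perform at chance on a return visit with this light across the delay and test. That is probably an effect of the light, though the return visit itself is a less likely candidate.

Before building three cohorts, give tethered GFP mice the same first visit, then run them concurrently with the light on or off during the second. Compare each group with 50%. If only the lit mice fail, try shielding the connector and implant, and rerun the pilot to see whether it helped. If both fail, work on the task, tether or retesting, then check the light again.

Launch the pathway comparison only once lit controls clearly favor the new arm, and size it from their margin above chance. Failing that, study encoding with sample-phase light on a first visit.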